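Centrifugation is meant to reveal whether the enzyme CaMKII forms clusters, by collecting them in a pellet. A moderate spin collects clusters of the alpha form. Most beta clusters stay suspended, probably being smaller or looser, so beta seems not to cluster until it is spun much harder.

Hydrogenases on a gel are found with a stain that requires hydrogen. A few percent of the gas reveals some forms, yet others appear only under pure hydrogen, probably because they need more to become active. In both assays, a setting adequate for one target makes another look incapable.

**Exercise**

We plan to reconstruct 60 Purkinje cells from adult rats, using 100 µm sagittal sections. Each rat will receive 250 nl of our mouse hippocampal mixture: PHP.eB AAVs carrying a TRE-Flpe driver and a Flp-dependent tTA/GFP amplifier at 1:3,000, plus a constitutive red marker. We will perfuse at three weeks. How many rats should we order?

**Solution**

The number depends on yield per animal, which here rests on an input chosen for different cells. Targets with a higher threshold can give almost nothing at such a setting.

The driver corresponds to the spin or the hydrogen, since enough Flpe must leak out to start the amplifier's feedback. We should suspect that Purkinje cells will stay dark, so that even a large order could yield few reconstructions. Unlike hydrogen, however, driver cannot simply be maximised, because crowded arbors cannot be traced.

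Mouse Purkinje cells label sparsely near 1:30, with 30–300 times the driver that suits hippocampus, probably because the switch starts less readily. Rats need their own pilot. Activation falls nonlinearly with genomes per cell, so hold the amplifier at 60% of the mixture and vary only the driver. Try 1:10, 1:30 and 1:100 with replicates, extending the range if necessary. Choose a ratio giving separable arbors just off the injection centre, then divide 60 by its usable cells per rat.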